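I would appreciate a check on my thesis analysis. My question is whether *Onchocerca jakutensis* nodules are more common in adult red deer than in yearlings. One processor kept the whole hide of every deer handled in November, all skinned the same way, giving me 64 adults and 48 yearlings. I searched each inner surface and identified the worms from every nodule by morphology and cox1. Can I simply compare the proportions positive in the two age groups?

Yes, you can. Hides cause trouble when the question involves *O. flexuosa* or overall species composition, because that species' nodules usually remain on the carcass in the back-muscle fascia. Your only target is *O. jakutensis* nodules, which adhere to the hide. You have the appropriate material and do not need the carcasses.

Make one row per deer, and call it positive if at least one nodule contained confirmed *O. jakutensis*. Keep the hides without nodules in the denominators, dividing adult positives by 64 and yearling positives by 48. Since the processor saved every hide, visible infection played no part in selection.

Give each proportion with a 95% Wilson interval, and compare the groups using Fisher's exact test. Report the difference in proportions with its confidence interval as well, so that readers can judge the size of any age effect. If the groups differ much in sex or origin, account for that with logistic regression.

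Describe the outcome as the prevalence of *O. jakutensis* nodules by age class among deer handled by that processor in November.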